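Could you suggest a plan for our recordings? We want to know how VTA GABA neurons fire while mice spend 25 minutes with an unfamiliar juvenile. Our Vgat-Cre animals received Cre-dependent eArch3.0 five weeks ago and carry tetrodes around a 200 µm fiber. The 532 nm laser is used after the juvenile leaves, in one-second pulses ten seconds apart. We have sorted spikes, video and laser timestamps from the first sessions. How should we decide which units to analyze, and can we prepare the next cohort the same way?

Yes, keep eArch3.0. Opsin choice becomes a concern when these cell bodies must stay suppressed for minutes. Under continuous light, Arch's effect can wane within a minute, whereas eNpHR3.0 at about 10 mW can hold for half an hour. Your light lasts one second at a time, and the social encounter needs no inhibition at all. Arch suits this job, so use ordinary optical identification.

1. Measure the output of your light path and keep it consistent across sessions. About 10 mW is a reasonable starting point.

2. Sort the encounter and the pulse block together. Keep well-isolated units with stable waveforms, and exclude artifacts at light onset and offset.

3. For each unit, count spikes during every pulse and during the second immediately before it.

4. Calculate the decrease as the mean light-off count minus the mean light-on count.

5. Shuffle the light-on and light-off labels a few thousand times, recalculating the difference each time. Accept the unit if its real decrease exceeds 95% of the shuffled differences.

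6. Inspect pulse-aligned rasters. Results with these opsins are mixed across labs, so check in your own mice that firing drops promptly and that the last pulses work as well as the first. Treat delayed responses cautiously, since they may arise through the circuit.

7. Align the accepted units' spikes to social contacts on the video, and compare firing with the period before contact. Account for units coming from the same mouse.

8. Confirm expression and electrode placement histologically, and describe the accepted units as putative GABA neurons.

This procedure establishes that a unit responds to light, which is what you need. It would not establish lasting suppression if you later decided to illuminate throughout the encounter. For the present question, prepare the next cohort as before.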